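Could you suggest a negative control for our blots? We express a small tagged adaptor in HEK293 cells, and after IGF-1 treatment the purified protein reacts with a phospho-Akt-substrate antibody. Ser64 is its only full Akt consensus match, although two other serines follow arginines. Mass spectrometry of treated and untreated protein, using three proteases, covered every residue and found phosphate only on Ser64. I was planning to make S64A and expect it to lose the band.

Go ahead with S64A, and expect the induced band to fall to background. A single substitution tends to leave signal when the stimulus phosphorylates several sites with upstream basic residues, because this antibody can recognize them even without the −5 arginine. Your mapping covered the whole adaptor and found just one phosphorylated residue. The other two serines give a phospho-specific antibody nothing to bind, so there is no reason to build combined mutants.

Express wild type and S64A side by side, and harvest each with and without IGF-1 under the conditions used for mapping. Include an empty-vector sample to define background. Purify through the tag, probe for phospho-signal and total adaptor, and divide the first by the second. Subtract the untreated ratio from the treated ratio for each construct, then divide the mutant's difference by the wild-type difference. That value should be close to zero.

Make sure the mutant is recovered about as well as wild type. If it is, and its band is gone, you have your negative control.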